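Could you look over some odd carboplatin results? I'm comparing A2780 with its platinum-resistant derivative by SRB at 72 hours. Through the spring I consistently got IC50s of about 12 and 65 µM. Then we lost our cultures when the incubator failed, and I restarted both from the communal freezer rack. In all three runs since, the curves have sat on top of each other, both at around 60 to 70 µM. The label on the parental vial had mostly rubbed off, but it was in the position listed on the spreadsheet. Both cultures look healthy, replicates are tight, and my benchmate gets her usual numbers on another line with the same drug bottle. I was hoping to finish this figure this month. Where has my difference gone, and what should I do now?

Your "parental" vial was most likely the resistant line. Both curves match your old resistant IC50, the label was unreadable, and the drug works for your benchmate. Less likely, the vial held an unrelated line or a parental stock that had drifted.

1. Set aside the three runs and stop using that culture as parental.
2. Thaw a clearly labeled early A2780 vial today. If there isn't one, order it or ask a lab with authenticated stock now, since delivery is your main delay.
3. Send both current cultures and the replacement for STR profiling, and test for mycoplasma. STR will catch an unrelated line, but usually can't distinguish A2780 from its own derivative, so a match won't clear the suspect vial.
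4. After two or three passages, run all three side by side with your spring protocol. A replacement near 12 µM, with the other two near 65 µM, confirms that the vial was the problem.
5. If verified parental cells also read high, compare seeding density and serum with your spring records and try fresh carboplatin.

Finishing this month is plausible if you get cells promptly: allow about a week for recovery and two for three staggered runs, counting the comparison as the first. Freeze your own labeled vials as you expand, and flag that rack position on the spreadsheet.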